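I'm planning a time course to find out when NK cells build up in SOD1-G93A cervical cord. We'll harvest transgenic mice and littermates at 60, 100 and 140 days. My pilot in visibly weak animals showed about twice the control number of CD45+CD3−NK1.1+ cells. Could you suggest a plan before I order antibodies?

Separate out myeloid cells before reading NK1.1, using CX3CR1 and F4/80 in both the CD45-intermediate and CD45-high gates. Microglia and macrophages can become NK1.1-positive in symptomatic cord, and elevated microglial Klrb1c suggests true expression. Your doubling therefore doesn't demonstrate more NK cells, or more innate lymphoid cells of any kind.

At each age, count nonmyeloid CD3−NK1.1+ cells that also carry NKp46 and CD49b. Not every laboratory sees the same pattern, so plot myeloid NK1.1+ counts alongside them, judged against their own background, and check which curve climbs.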